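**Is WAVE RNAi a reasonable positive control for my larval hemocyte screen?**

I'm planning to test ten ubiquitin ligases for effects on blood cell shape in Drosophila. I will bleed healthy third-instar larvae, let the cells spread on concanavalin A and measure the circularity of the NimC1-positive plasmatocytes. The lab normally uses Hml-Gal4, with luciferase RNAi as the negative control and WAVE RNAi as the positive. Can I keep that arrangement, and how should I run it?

Yes, keep it. WAVE becomes a misleading control when the cells being scored are lamellocytes, the large flat cells induced by wasp attack. They look normal after WAVE or Arp2/3 knockdown, so their screens call for frl, Rac2 or Cdc42 RNAi, driven by default with Tep4-Gal4. You are scoring plasmatocytes. These depend on WAVE and Arp2/3 to build their lamellipodia, knockdown visibly deforms them, and Hml-Gal4 is a standard driver for them.

Run it as follows.

1. Cross Hml-Gal4 at 25°C to at least two RNAi lines for each ligase. Set up the luciferase and WAVE crosses alongside them.
2. Collect wandering third-instar larvae, rinse them and bleed them into Schneider's medium with 10% FBS.
3. Transfer the cells to coverslips coated with 0.5 mg/ml concanavalin A, and let them spread for one hour at 25°C.
4. Fix for 15 minutes in 4% paraformaldehyde. Rinse briefly in PBS with 0.1% Triton X-100, then wash three times in PBS.
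5. Stain with your NimC1 antibody, followed by secondary antibody and phalloidin, then wash and mount.
6. Image all genotypes with the same settings, and trace the phalloidin outline of each isolated NimC1-positive cell.
7. Calculate circularity as 4π × area/perimeter². A perfect circle scores 1, and a spiky outline scores much lower.
8. Collect three biological replicates, and compare each line with luciferase using the replicate means.

Expect the luciferase cells to spread with a broad, smooth rim and the WAVE cells to lose that rim and turn spiky. That contrast shows that the driver and the assay are working. Go ahead with Hml-Gal4 and WAVE RNAi, and follow up any ligase for which both lines shift circularity in the same direction.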